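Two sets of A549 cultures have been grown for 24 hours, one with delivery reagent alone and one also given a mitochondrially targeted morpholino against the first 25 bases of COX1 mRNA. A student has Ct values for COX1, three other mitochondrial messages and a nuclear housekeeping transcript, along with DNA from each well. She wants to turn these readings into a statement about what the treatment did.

At steady state, RNA abundance equals production rate divided by the decay constant. A morpholino's inability to cleave fixes neither term. Indeed, a COX1 blocker can cause rapid, deep loss of that message in human cells, so abundance must be measured.

Each efficient PCR cycle doubles the product, making starting material proportional to 2^(−Ct). Dividing by a reference and then by the control gives:

Fold change = 2^(−ΔΔCt), where ΔΔCt = treated (COX1 Ct − reference Ct) − control (COX1 Ct − reference Ct).

A general mitochondrial decline cancels against mitochondrial references. Values well below one against both reference types therefore indicate selective loss, and steady mitochondrial DNA excludes template depletion.

An internally binding morpholino spares translation and RNA alike, which suggests that impaired translation is responsible. That inference cannot become a rule: silenced isolated mitochondria retain the message, and ribosome inhibitors reduce, elevate or preserve it in different laboratories for unexplained reasons. She should therefore run the internal control herself, verify silencing by labeling nascent proteins under emetine, and measure each further target, since transcripts differ.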